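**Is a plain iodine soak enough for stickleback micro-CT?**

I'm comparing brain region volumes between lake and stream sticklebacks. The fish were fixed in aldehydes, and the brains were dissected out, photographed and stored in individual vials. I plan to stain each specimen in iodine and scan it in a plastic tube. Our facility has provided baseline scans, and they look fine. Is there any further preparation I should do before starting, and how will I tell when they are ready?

Your brains are already out of the head, which means no eye tissue will be in the beam. A plain soak is the right choice.

Extra preparation is needed when people stain whole heads. There, the lenses become so rich in iodine that beam hardening can darken adjacent brain, although how much is still uncertain. The remedy is to slip both lenses out beforehand through small openings at the corneal border, with the eye cups and skull left in place. Your vials contain no lenses, so carry on like this:

1. Record the starting width of each region from your photographs, provided they have a scale.
2. Cover each brain generously with aqueous 1% iodine and 2% potassium iodide (w/v). Agitate gently at room temperature and refresh the liquid regularly.
3. Try a spare first, imaging it every few hours to begin with. A small closed head takes days, but a tiny bare brain should be much quicker, so you must establish your own timing.
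4. Hold the scanner settings constant and image air and water the same way. Standardise grey values g with HU = 1000 × (g − g_water)/(g_water − g_air).
5. Overlay each scan on its baseline by registration, and check general image quality.
6. Take intensity profiles across the olfactory bulbs, telencephalon, cerebellum and medulla, bypassing ventricles. A dim middle often means that more time is needed, though myelin influences this as well.
7. Watch edge sharpness, mean contrast against the surrounding medium and the interquartile range within the tissue. The brain is ready when its slowest part is well defined and bright, and that range has peaked and begun to subside.
8. Measure the widths again and report 100 × (initial width − final width)/initial width by region.

Use the same schedule for both populations, since unequal shrinkage could pass for a habitat difference.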